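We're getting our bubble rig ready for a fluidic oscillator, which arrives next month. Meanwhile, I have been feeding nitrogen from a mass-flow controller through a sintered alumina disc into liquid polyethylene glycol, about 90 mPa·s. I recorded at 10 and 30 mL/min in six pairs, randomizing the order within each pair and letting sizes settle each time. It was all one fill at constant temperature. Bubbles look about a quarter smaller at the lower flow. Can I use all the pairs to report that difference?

Throwing out the later pairs as contaminated would waste good data. Interleaving misleads when a diffuser in a viscous, wetting liquid has been exposed to oscillating gas, whose reverse pulses probably pull liquid into the pores and leave later steady bubbles undersized. Your oscillator hasn't arrived, and both settings were steady forward flow, so the usual paired analysis applies.

1. Calculate the number-mean diameter for each recording, using identical sizing rules.
2. Plot those means against time as a routine check for drift and order effects.
3. Subtract the low-flow mean from the high-flow mean within each pair.
4. Report the average difference with a 95% interval of ±2.57 × s/√6, where s is the standard deviation of the six differences, provided they show no trend.
5. Give the fractional reduction as 1 − L/H, where L and H are the average low-flow and high-flow diameters.

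Keep all six pairs and describe them as repeated measurements on one fill. Randomizing was appropriate, and it protects this comparison against slow drift.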